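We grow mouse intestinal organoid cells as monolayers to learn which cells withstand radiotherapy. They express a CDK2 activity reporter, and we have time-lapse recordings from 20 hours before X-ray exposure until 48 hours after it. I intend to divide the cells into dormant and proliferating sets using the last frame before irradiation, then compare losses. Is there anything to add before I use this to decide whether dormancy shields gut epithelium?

Add a third set by following the reporter beyond irradiation: already dormant, newly dormant and continuously proliferating lineages. Radiation can send dividing cells into dormancy, and pooling them conceals any benefit. If a fraction f switches and survives like dormant cells, you see only (1 − f) of the true gap. Measure f, since it may differ in gut cultures.

Compare survival across all three sets, and recheck from a fixed time after most switching, since early casualties had no chance to switch. Then compare wild-type and p21-null monolayers, irradiated and sham-treated, after confirming that the mutants cannot become dormant.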